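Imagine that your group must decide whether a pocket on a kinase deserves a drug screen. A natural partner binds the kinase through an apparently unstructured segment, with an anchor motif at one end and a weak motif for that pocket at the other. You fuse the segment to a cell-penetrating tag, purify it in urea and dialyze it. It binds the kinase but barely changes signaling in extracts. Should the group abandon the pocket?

A quick yes would dismiss a pocket that you may never have blocked. Even a segment without a predicted domain can contain local structure that lets two motifs land together, and taking urea away need not bring it back. The anchor binds regardless, so overall affinity might slip only a fewfold while pocket competition weakens tenfold or more.

First, and most important, remake the fusion natively. Lyse it cold with lysozyme, and avoid urea, guanidine and heat all the way into storage. For nickel resin, use 50 mM phosphate at pH 8 with 300 mM NaCl, adding 10 mM imidazole to lyse, 20 mM to wash and 250 mM to elute.

Second, prepare two controls that same way, one missing the weak motif and one with a disabled anchor.

Third, measure overall affinity without washing, because washes exaggerate differences in dissociation rate.

Fourth, examine the pocket itself by competition fluorescence polarization. Measure a pocket-specific probe's Kd with each kinase batch. If it is around 10 µM, you can use 1 µM probe and 4 µM kinase.

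Fifth, titrate your fusion. Call total kinase P, total probe L, total fusion C and bound probe B. Free kinase is R = Kd × B/(L − B), bound fusion is X = P − B − R, and the competition constant is Kc = R × (C − X)/X.

Sixth, compare. With cooperating motifs, Kc approaches the overall dissociation constant, and deleting the weak motif costs affinity. A much larger Kc suggests poor cooperation, whereas simply having less active protein weakens everything similarly.

Finally, if you must denature, check the product against a small native batch by competition, and confirm its intact mass, since a missing terminal motif looks similar. The evidence here comes from one protein pair, so your effect may differ. Chaperones might refold the fusion inside cells, but that needs testing, and you cannot count on it in a tube. Repeat the signaling experiment with material that fills the pocket, and then decide about the screen.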